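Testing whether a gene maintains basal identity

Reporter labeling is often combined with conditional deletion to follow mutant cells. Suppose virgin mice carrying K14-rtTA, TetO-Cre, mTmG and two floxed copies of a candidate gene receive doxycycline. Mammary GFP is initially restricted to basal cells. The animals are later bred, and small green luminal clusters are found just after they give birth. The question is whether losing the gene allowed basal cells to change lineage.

Before assigning a phenotype, establish how many clusters appear without induction. This driver can become active in luminal cells during pregnancy in the absence of doxycycline. The resulting cells stay green after Cre disappears, and they may lose the floxed gene too. Confirming deletion in them therefore does not demonstrate basal ancestry, and neither does the clean initial labeling.

Keep induced and never-induced groups of both the floxed and the gene-intact genotype, all carrying the three tracing transgenes. Collect them at identical parity and reproductive stage. Measure luminal clusters per unit of epithelium, cluster size and the labeled luminal fraction in every mouse. Within each genotype, subtract the never-induced mean from the induced mean. Then compare those differences, with animals as replicates.

A lineage switch becomes plausible only if mutants exceed their own background by more than gene-intact mice do. Even then, rare luminal cells recombined during the pulse remain an alternative. Clusters without labeled basal neighbors favor a luminal source.

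Evidence for this leak is slim and its mechanism is unknown, so no standard correction exists. Pending your own controls, describe the clusters as probable driver leak.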